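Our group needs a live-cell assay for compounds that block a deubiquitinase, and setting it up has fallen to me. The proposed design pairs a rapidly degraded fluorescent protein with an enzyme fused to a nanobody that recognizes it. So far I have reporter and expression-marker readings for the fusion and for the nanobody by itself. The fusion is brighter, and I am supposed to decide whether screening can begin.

These readings arise from a balance between reporter synthesis and destruction. Ubiquitin chains send the reporter to the proteasome, and a recruited enzyme raises fluorescence by removing them. However, persistent binding of the fusion can also preserve the reporter, possibly by shielding it. That effect can approach full rescue and exceed the nanobody's own, so my existing comparison proves little. I could screen excellent inhibitors and see nothing.

My priority is a binder loose enough that rescue requires catalysis. For vhhGFP4, I would start with R35Q. For another nanobody, I would try several single interface substitutions. Each needs active, dead and enzyme-free versions, compared at equivalent expression.

I will keep whichever gives the widest active-to-dead gap with a strong signal. Persistent brightness without catalysis means I must reduce affinity further, while no improvement over free enzyme means I have overshot. Background subtraction cannot create the missing gap.

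Experience covers only a couple of truncated enzymes, so screening waits until ours passes this check and a validated inhibitor reduces its signal.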